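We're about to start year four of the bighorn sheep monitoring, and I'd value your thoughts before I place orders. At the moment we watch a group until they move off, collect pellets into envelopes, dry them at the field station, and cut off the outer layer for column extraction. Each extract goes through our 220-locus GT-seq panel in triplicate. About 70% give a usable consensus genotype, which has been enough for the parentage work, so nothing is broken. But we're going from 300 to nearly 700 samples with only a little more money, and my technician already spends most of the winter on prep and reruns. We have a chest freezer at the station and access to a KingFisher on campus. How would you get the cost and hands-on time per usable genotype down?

I'd stop running everything in triplicate, replace the cutting with a field wash, and move extraction to the KingFisher. At 700 samples, triplicates mean 2,100 reactions, with about 630 spent on samples that never give a genotype.

- Run each extract once, then decide. Drop clear failures, say below 30 to 40% of loci called, and give the rest a second run, keeping the third for disagreements or doubtful parentage. Subsample your existing triplicates to set the cutoffs and see whether the best samples can stand on one run.
- Identify recaptures after that first pass. Once an animal has a solid consensus genotype, its other samples need no replication.
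- Wash pellets within about two hours of defecation, in roomy barcoded tubes prefilled with your kit's starting volume of lysis buffer. Shake one pellet well without breaking it, since soaking alone does little, then remove it. Keep the liquid cold, get it into the chest freezer promptly, and extract within a month unless you've tested longer storage. The sheep cells sit on the surface, and washing can give much better call rates than drying and cutting, so fewer reruns. Keep an envelope of pellets as a backup.
- Extract in 96-well plates with a magnetic bead kit, eluting in about 60 to 100 µl, with a blank or two per plate. Price the plastics as well as the reagents, and check that your field buffer suits the bead chemistry.
- Batch the reruns into one or two full plates at a time, and pool libraries onto as few sequencing runs as your usual depth allows.

The gain is uncertain with bighorn, a dry climate and bead extraction. Before the bulk order, compare washes plus beads against your current method on 24 to 48 fresh droppings, scoring usable genotypes, dropout and technician hours, and settle on one shaking routine for all collectors. Include some dry pellets if that's often how you find them. If washing is impractical, swab fresh pellets straight into lysis buffer, which still avoids the cutting but tends to be less consistent.

A host qPCR screen is worthwhile if it costs well under a third of a GT-seq run, since only about 30% of your samples fail. Otherwise, let the first pass be the screen. I'd keep all 220 loci apart from persistent failures and primers that hog reads, because trimming saves little labour and you'll want the power as the number of candidate parents grows.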